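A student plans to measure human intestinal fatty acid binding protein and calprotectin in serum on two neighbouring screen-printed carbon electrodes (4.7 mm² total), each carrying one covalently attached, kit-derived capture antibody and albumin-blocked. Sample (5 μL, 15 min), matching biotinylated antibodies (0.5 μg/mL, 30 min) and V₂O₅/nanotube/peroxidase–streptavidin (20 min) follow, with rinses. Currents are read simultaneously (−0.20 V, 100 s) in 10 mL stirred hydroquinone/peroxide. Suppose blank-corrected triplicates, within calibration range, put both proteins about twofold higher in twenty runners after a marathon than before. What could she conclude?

If this result misled her despite good blanks and calibration, I would look first at the clotting tube, which the standards never experience. Neutrophils release calprotectin during clotting, and post-marathon blood contains many more of them. That could contribute appreciably to the serum rise, although hard exercise also releases calprotectin in the circulation. Matched clotting times would help, and promptly separated EDTA plasma would establish the circulating increase.

Could one protein instead be raising both signals? Cross-reaction would require an unrelated protein to be both captured and detected, which is unlikely with matched sandwich pairs. Benzoquinone could travel between electrodes, but whatever escapes is swept into 10 mL of stirred solution, leaving far too little to double the neighbouring current. Dehydration also falls short, since it might concentrate serum proteins by roughly 5–15%, whereas doubling requires losing half the plasma volume.

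She can reasonably conclude that both serum proteins rose about twofold. The fatty acid binding protein rise is consistent with enterocyte injury, and the calprotectin rise with neutrophil mobilisation and activation. Serum calprotectin is not gut-specific, so it does not locate that inflammation in the intestine.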